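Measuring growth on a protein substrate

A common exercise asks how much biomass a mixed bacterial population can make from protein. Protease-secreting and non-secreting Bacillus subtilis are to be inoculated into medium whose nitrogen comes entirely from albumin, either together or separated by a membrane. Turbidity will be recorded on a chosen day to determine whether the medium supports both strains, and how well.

A convenient inoculum and a single reading can mislead. Yield on a fixed day declines as the non-secretor fraction rises, and a heavy excess can arrest both strains. Whether the arrest lasts is not established. To demonstrate rescue, give secretors the larger compartment, aiming for four secretors per non-secretor.

Laboratories report differing outcomes, including mixtures of other species that catch up or yield more than secretors alone. For yield, therefore, hold the secretor inoculum constant and test 0, 20, 50 and 80% non-secretors at high and low substrate. Follow each to its plateau before reporting a loss.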